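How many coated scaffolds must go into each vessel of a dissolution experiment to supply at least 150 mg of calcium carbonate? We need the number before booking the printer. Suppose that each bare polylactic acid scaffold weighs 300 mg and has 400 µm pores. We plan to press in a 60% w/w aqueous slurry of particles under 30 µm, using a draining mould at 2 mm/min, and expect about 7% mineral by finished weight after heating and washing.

The obvious calculation takes 7% as guaranteed once the press reaches its force, but at 2 mm/min the coating will be sparse and the vessels underdosed. Uptake rises with speed and reaches about 6–8% only near 100 mm/min. There is no figure with which to correct for slow pressing, so press at 100–200 mm/min straight to a force below the yield point of a spare.

Now let b be the bare mass and c the retained mineral. Assuming that processing leaves the polymer mass unchanged, the finished dry mass is b + c. The coating fraction is f = c/(b + c), which rearranges to c = bf/(1 − f).

A dose D therefore needs N = D(1 − f)/(bf) scaffolds, rounded up. Taking the low end of the range gives c = 300 × 0.06/0.94, or about 19 mg, and N = 8 for 150 mg.

Print eight scaffolds per vessel plus spares, press them at 150 mm/min, and record their summed dry mass gains as each vessel's actual dose.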